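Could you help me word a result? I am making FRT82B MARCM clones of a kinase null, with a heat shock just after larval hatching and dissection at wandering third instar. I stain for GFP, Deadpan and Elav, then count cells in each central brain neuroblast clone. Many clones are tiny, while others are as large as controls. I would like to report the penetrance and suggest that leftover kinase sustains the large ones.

First find out whether the large clones are mutant. A central brain neuroblast can turn off an intact tub-GAL80 and pass that state to its progeny, giving a green lineage that still has a wild-type kinase allele. These could be something like a fifth of your clones, although insertions differ so much that you need your own figure.

1. Give one channel to genotype, even if it costs you Elav. This matters most. Kinase staining would work, but since you suspect leftover protein, use a GAL4-independent marker distal to the FRT on the GAL80 arm. True clones lose it even if kinase persists. Brightness and shape cannot make this call.

2. Keep to one GAL4 copy, since two raise background. A second GAL80 helps without guaranteeing a clean result, and both copies must be distal to the FRT on the same arm.

3. Count neuroblast clones per lobe in siblings given no heat shock, including empty lobes. If possible, add shocked larvae lacking FLP, because leaky FLP makes some real recombinants.

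4. Match those controls for GAL80 insertion, age, food, temperature and genetic background.

5. Have genotypes called blind to phenotype, calculate penetrance among verified mutants, and state how many clones failed. Never drop a clone just for being large.

For slides you cannot restain, calculate f ≈ b/m, where b is background clones per lobe and m is clones per lobe after induction. Mutant penetrance is approximately (observed − f × control)/(1 − f), using the frequencies of tiny clones. This assumes normal heterozygotes and a background unchanged by induction. Bootstrap over brains and show it as a sensitivity analysis beside the raw value.

If the share of large clones is near f, your data are compatible with full penetrance. Consider perdurance only if large clones remain once the false ones are accounted for.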